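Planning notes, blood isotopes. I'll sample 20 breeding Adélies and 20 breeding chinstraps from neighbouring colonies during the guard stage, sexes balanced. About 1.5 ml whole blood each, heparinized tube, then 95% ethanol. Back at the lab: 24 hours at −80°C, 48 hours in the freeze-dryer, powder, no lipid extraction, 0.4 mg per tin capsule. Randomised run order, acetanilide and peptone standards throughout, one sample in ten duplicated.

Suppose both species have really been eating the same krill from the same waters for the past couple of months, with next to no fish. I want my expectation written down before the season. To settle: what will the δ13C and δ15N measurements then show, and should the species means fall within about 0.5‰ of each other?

The step to examine first is skipping lipid extraction. That convention comes from lean, protein-rich material, including bird whole blood, and relies on there being too little 13C-depleted fat to matter. Your samples should qualify, since their dry mass is mostly haemoglobin and plasma protein, and by guard stage females have long cleared the yolk lipids of laying. With lipid roughly 6‰ lighter than protein, one species would need about eight percentage points more of its blood carbon in lipid to open a 0.5‰ gap. That is unlikely even after a krill meal, and C:N ratios below about 3.5 will confirm it.

Using ethanol likewise assumes that the material loses little to the solvent and retains little of it. Lean blood meets that condition once fully dried. Any shift should be a few tenths per mil and shared by both species, given similar volumes and storage. Ethanol-rich samples may not freeze at −80°C, so evaporate most of the solvent first.

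The comparison also assumes that both species turn food into blood similarly. These are similarly sized congeners at the same breeding stage, and their blood integrates roughly the past one to two months. Their incubation fasts differ, and fasting can raise δ15N, but both spare protein during routine fasts and are feeding regularly by guard stage. I would allow roughly 0.1 to 0.3‰ for this.

Write down that the species should overlap broadly, with means within about 0.5‰ on both isotopes. As rough values, expect δ13C of −26 to −24‰ and δ15N of 6.5 to 8.5‰, depending on the local krill, with blood about 0 to 1‰ above the diet in carbon and 2.5 to 3‰ above it in nitrogen. If individuals scatter by about 0.3‰, the standard error of the difference will be near 0.1‰, so your margin is reasonable.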